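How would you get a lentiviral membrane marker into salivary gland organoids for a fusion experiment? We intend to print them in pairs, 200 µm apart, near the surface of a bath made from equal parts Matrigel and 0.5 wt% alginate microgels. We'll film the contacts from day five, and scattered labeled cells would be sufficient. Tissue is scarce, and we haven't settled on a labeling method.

The choice turns on whether a particle can cross a two-component material. People usually answer by looking up each component, but gels that are restrictive separately can be quite accessible when formulated together. Reasoning from the parts can rule out the simplest method before anyone tries it.

In your case, Matrigel's poor record with lentivirus and alginate's textbook mesh would both steer you toward transducing and selecting before printing. That would take extra time and scarce tissue, to achieve a uniformity you don't need.

Your bath behaves differently from pure Matrigel, at least with breast cancer organoids. Nearly 90% become positive when vector is added after setting, compared with almost none. The vector probably gets to them more readily, although nobody has shown why. Salivary tissue and your marker may give another figure, so treat this as grounds for a trial.

Combine the packed slurry and Matrigel 1:1 at 4 °C, print a few pairs at a consistent shallow depth, and set them at 37 °C for 5–10 minutes. Add vector to the medium at two or three doses, including pure Matrigel, suspension-transduced and vector-free controls. On day five, count pairs with usable labeled cells in both partners. If there are enough, label the full array in place and size it from that fraction.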